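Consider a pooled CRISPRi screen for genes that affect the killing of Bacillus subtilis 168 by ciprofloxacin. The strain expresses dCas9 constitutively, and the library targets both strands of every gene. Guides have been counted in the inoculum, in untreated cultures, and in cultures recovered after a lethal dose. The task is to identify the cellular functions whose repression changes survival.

Score the two strands separately. Guides pairing with the coding strand repress strongly, so those against ribosomal genes vanish before treatment. Template-strand guides persist and act as partial loss-of-function alleles of these dosage-sensitive genes. Discarding them hides hits.

Wherever an essential gene has lost its strong guides, average log2(stressed/untreated) frequencies for its template-strand guides. Plot these scores by functional class against non-targeting controls. Expect ribosomal genes to shift upward together, because reduced translation tends to protect cells. Direct evidence comes from one species, so confirm protection with colony counts. Flat scores remain inconclusive.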